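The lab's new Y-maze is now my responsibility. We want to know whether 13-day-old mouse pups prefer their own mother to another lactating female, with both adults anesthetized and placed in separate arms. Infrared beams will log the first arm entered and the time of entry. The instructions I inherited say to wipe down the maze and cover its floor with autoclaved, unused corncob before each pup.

Unused corncob throughout means an unfamiliar floor, where most pups may freeze even within smelling distance of their mother. My beams would log no choice, which I could misread as indifference. I'll combine the litter's own soiled bedding with clean corncob at 30 cc per 100 cc, covering the stem and both arms equally so that neither side is favored. I'll clean the maze and renew the blend between pups. The recipe is meant for ordinary cages, so I need to check that untreated pups actually leave the stem before comparing preferences.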